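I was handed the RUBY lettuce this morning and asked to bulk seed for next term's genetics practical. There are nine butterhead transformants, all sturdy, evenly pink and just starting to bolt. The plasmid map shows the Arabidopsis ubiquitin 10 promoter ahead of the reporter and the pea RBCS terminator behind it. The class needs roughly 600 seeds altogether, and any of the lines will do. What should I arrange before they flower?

Seed set in RUBY lettuce tracks depth of color better than vigor. Solid deep red plants with the lettuce ubiquitin cassette may give just 0–50 selfed seeds, apparently because their pollen fails, and those would need wild-type pollen from the first flower. Mine are pink and carry the weaker Arabidopsis cassette, which usually allows normal selfing and is the one I would have chosen for seed anyway. I have no reason to raise pollen donors. I'll let all nine self, harvest each separately, and count the filled seed into packets for the class.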